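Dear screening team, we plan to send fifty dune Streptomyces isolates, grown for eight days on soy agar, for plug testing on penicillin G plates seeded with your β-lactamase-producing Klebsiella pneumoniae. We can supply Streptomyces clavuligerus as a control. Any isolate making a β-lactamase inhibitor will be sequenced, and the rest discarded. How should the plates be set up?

Dear colleagues, you want a yes or no from strains whose abilities may differ widely, so the strength of the test matters. When it is set for vigorous responders, others can be fully functional and show nothing.

Physiologists see this in rat gut lymph vessels. A gentle pressure gradient slows contractions in short segments but seldom in healthy long ones, probably because the resulting flow is too slight to trigger them.

For you, the corresponding setting is the penicillin concentration. When it is low, an isolate that disables only part of the enzyme probably leaves the lawn protected, and you would throw away a producer.

We therefore advise plates at 0, 6 and 60 µg/mL. The customary 6 suits strong clavulanic acid producers but can miss activity seen at 60, and your control would look excellent regardless. Per 100 mL of agar, we will add 0, 10 or 100 µL of 60 mg/mL stock. Since 60 is only a working starting point, we will reduce it if the lawn thins. Keep every isolate with a penicillin-dependent zone, even if it appears only at the highest dose. Also hold those active without penicillin, whose antibiotic could mask an inhibitor.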